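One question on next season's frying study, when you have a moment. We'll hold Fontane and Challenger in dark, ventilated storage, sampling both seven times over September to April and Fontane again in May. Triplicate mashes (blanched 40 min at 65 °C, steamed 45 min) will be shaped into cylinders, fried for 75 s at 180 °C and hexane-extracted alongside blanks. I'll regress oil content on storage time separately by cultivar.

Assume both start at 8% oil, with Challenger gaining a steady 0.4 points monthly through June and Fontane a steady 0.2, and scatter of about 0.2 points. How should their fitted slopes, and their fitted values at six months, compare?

With September as month zero, the assumed lines are 8 + 0.4t for Challenger and 8 + 0.2t for Fontane. By April, the gains are 2.8 and 1.4 points, both large beside scatter of 0.2. Oil contents stay below about 11%, modest for fried potato, so neither uptake nor hexane extraction should hit a ceiling.

The unequal schedules deserve a check, because Fontane's May sample sits at the end of the range, where it has most leverage. If uptake curved late in storage, fitting different periods could mimic a cultivar difference. Here, however, both gains are steady throughout sampling, so May extends the same line and leaves the expected slope unchanged. With roughly even spacing, a one-point departure in May would shift Fontane's slope by about 0.07 points per month. Ordinary scatter therefore moves it by only about 0.014, and producing the whole 0.2 difference would take a departure of nearly three points, some fourteen times the scatter.

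Treating 0.2 as the scatter of each date's mean, the slope standard errors are roughly 0.032 for Challenger and 0.027 for Fontane, or about 0.04 for their difference. The expected gap is nearly five times that. Six months falls in March, inside both sampling windows, and each fitted value there has a standard error of roughly 0.1 points.

Challenger's fitted slope should therefore be about twice Fontane's, 0.4 versus 0.2 percentage points per month. At six months, the fitted oil contents should be about 10.4% and 9.2%, putting Challenger 1.2 points higher, with a standard error of roughly 0.14. The separate regressions are sound as planned, and the May sample simply makes Fontane's estimates slightly more precise.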